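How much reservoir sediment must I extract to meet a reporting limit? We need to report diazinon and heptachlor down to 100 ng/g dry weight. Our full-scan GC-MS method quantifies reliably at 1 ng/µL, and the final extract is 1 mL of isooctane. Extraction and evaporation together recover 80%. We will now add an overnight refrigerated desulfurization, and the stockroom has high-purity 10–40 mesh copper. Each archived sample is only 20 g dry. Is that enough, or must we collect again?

Twenty grams is probably enough. The answer turns on the recovery you assign to the new step:

Required mass = amount needed in the vial / (reporting limit × extraction recovery × cleanup recovery).

Use 0.85 as a provisional cleanup recovery. You need 1,000 ng in the vial, so the mass is 1,000 / (100 × 0.80 × 0.85), or about 15 g.

Someone reading the copper warning in EPA Method 3660B might guess 0.3 instead, calculate about 42 g and send you back to the reservoir. However, that warning is about fine powder. With coarse granules like yours, diazinon and heptachlor should both largely survive, as should malathion and ethion. Moving to tetrabutylammonium sulfite would mean more handling with no overall recovery advantage.

The estimate depends on the whole procedure, because the benefit of coarse particles has not been separated from those of washing and chilling.

1. Treat the granules with concentrated hydrochloric acid.
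2. Rinse with ultrapure water, then methanol, then dichloromethane, using each three times.
3. Spoon them into the extract, roughly half a teaspoon per addition, until new copper stops tarnishing.
4. Refrigerate until morning, and add more if further tarnish develops.

Before using the archive, run three treated and three untreated standards, adding internal standard afterward. Cleanup recovery is the treated response divided by the untreated response, both normalized to that standard. Carry a blank through the treatment to reveal plasticizer contamination. A value much below 0.80 should prompt a check of mesh size, remaining acid and the quantity of copper.

Support for 0.85 is slim and comes only from solvent near your working concentration. Repeat the check with a spiked extract of spare sediment, deducting what was already present, and make sure sulfur no longer appears at m/z 64 and 256. Then put your own recovery into the mass formula.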